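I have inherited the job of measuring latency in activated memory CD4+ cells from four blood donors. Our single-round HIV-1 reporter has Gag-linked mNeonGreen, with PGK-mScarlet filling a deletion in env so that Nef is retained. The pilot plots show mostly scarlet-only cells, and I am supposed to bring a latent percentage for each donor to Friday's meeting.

Scarlet-only cells arise whenever a provirus makes too little green protein, whether through latency or faulty design. Our cassette occupies the tat/rev intron, so it could be manufacturing silence by depleting Tat and Rev. Reports conflict, so I'll check spliced tat/rev against gag in transfections of reporter and parent. I'll shift the cassette beyond both second coding exons, surrendering Nef and keeping env deleted. Because higher inocula shrink the latent fraction, I'll titrate both versions and compare them at equal percentages of scarlet-positive cells. The donor numbers must wait.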